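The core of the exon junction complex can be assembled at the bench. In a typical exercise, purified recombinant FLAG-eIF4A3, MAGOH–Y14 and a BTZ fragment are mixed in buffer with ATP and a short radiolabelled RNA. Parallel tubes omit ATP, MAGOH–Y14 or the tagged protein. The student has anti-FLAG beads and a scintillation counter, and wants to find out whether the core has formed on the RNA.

The natural first choice is a pulldown in mild buffer, and here it is correct. Mild conditions mislead in splicing extracts, where eIF4A3 also associates loosely with spliceosomes. There, 1% Empigen BB is needed to remove that signal while sparing the clamped complex. These tubes contain only purified components, so there is no spliceosome to bridge bait and RNA.

Bind, wash gently and count. Subtract the no-bait counts and divide by the total input counts. Recovery that depends on both ATP and MAGOH–Y14 indicates that the core has assembled.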